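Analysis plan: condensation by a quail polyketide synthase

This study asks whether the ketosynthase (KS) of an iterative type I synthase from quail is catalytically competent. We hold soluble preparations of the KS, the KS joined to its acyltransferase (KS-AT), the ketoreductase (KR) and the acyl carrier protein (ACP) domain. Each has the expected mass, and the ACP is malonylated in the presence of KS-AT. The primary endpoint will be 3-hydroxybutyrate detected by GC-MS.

The customary first experiment would pair the KS with quail ACP alone and adjust linkers or incubation conditions after a blank. However, an excised ACP can load properly and still give no product with an active KS, and those adjustments may never help. We will therefore run *E. coli* holo-ACP, a naturally separate carrier, in parallel from the outset. Support for this rescue is limited to one bird enzyme, so both arms are needed.

1. We will confirm phosphopantetheinylation by mass spectrometry and equalize holo concentrations.
2. We will verify KS priming and loading of each carrier, including no-AT controls. If necessary, we will supply active AT or prepare acetyl-ACP and malonyl-ACP from apo-ACP, the matching acyl-CoA and the transferase Sfp.
3. Each 50 µL reaction will contain 100 µM carrier, 5 µM KS or KS-AT, 5 µM KR, 50 µM acetyl-CoA, 50 µM malonyl-CoA and 4 mM NADPH. The buffer will be 50 mM phosphate, pH 7.5, with 1 mM DTT and 10% glycerol.
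4. After three hours at room temperature, we will release product with 0.35 M KOH at 65 °C for 20 minutes. Samples will be acidified, extracted with ethyl acetate, dried, silylated and compared with an authentic standard.
5. A positive must be suppressed by KS omission and by cerulenin. An active-site cysteine-to-alanine mutant will control for host synthase contamination.

Controlled product in either arm will establish KS competence. Product confined to the bacterial arm will also implicate the excised quail ACP.

If both arms are blank, we will report an inconclusive result. We will then test KR on each acetoacetyl-ACP, consider a construct with the ACP attached, and assay the intact enzyme, since the KS fragment may itself be at fault. We will make no claim about native rate or final product.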